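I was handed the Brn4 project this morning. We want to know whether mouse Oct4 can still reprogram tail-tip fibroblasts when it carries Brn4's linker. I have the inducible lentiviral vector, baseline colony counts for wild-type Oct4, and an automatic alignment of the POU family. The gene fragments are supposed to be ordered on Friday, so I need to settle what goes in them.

If this chimera makes few colonies, I want to be able to blame the linker. That means leaving its neighbors untouched, especially the basic cluster at the front of the homeodomain. Should Brn4's cluster be longer than Oct4's, copying a block of alignment columns could hand me its first residue as supposed linker. I would have added a positive charge next to a DNA-binding element, and a weakened protein might look dead. Counting backward from a conserved position has the same weakness.

I'll begin by superimposing models of the two proteins to locate both domains. My swap starts just past the last equivalent residue of the POU-specific domain.

Then comes the part that deserves most care. On each sequence alone, I'll underline the full stretch of arginines and lysines, regardless of where the annotation starts the homeodomain. I'll pin the two stretches together at their beginnings and ends, and let the shorter take an internal gap. The Brn4 piece stops just short of its underline, and Oct4 picks up at its first underlined residue. If the product differs in length from Oct4, that is fine.

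Before ordering, I'll translate the assembly and inspect both joins. I need exactly Oct4's cluster, identical in sequence, length and charge, with nothing from Brn4 prolonging it.

If a residue could sensibly belong on either side, I'll order fragments that include and omit it. A third with alanine there would help me tell charge from spacing. They will all go into the same experiment as wild type, with expression matched by western blot. Only the deficit common to the variants counts against the linker. If that contradicts a published swap, I'll look at its junctions first.

I shouldn't assume a large effect. This precaution rests on a single paralog pair, and the mechanism is unsettled. If my clusters prove equally long and sharply bounded, it will change little.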